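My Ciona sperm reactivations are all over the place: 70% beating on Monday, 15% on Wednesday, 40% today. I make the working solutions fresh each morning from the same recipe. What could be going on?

The likeliest cause is that the sperm are in different states of activation when you demembranate them. Ciona axonemes need cAMP-dependent phosphorylation to beat well, and sperm taken from the duct vary in how much they have undergone. Try incubating them in seawater with 1 mM theophylline for a few minutes, and confirm vigorous swimming before adding Triton. Alternatively, give the models 10 to 50 µM cAMP with ATP and allow a few minutes before scoring.

Next comes the quality of the sample, which varies with the animal and its time in the tank. Collect sperm dry from full ducts, avoiding eggs and body fluid, and keep it on ice. Reject samples that swim poorly even with theophylline. Keeping the animals under constant light helps stop them spawning before you need them.

Extraction can also drift, because dry sperm is hard to pipette and the amount of detergent per cell changes with it. Predilute to a consistent density, time the extraction, and use a 10% Triton stock instead of measuring it neat. Finally, fresh working solutions are only as good as their stocks, so use frozen single-use aliquots of neutralised ATP and of DTT, and check the final pH at working temperature.

To separate these in one morning, take three animals and reactivate each in duplicate, with and without theophylline, using one batch of solutions. If theophylline brings them all up, it was activation. If duplicates agree but animals still differ, it's the samples, whereas disagreement between duplicates points to extraction or handling. If everything is low, replace the stocks. Count about 100 cells at a fixed time and temperature on BSA-coated slides, since sticking to glass can shift the score considerably.

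If some scatter remains, pool sperm from three good animals and run a standard reactivation each morning, going ahead only above a preset threshold such as 70%. Keep each experimental comparison within one preparation.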